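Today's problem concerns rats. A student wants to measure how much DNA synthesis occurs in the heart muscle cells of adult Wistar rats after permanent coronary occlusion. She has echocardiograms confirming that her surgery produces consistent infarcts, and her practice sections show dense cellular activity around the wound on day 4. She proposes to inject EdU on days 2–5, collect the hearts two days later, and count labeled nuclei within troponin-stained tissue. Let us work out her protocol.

Her most consequential choice is when to inject. The activity she sees on day 4 is mostly inflammatory and interstitial, and cardiomyocytes can follow a much slower schedule. In adult male FVB/NJ mice, their DNA synthesis peaks near days 12–15. Since EdU labels only briefly after a dose, first-week injections catch about a tenth as much or less.

That timing is thinly supported even in mice, and rats may respond earlier. She should therefore begin with a pilot, assigning separate groups to days 2–5, 5–8, 8–11, 12–15, 16–19 and 19–22. Every group gets the same daily dose, chosen for rats, and is harvested two days after its last injection. The main experiment then uses the window with the most cardiomyocyte labeling.

Next comes sampling. The mouse scheme is five sections, 500 µm apart, from the ligature, and she should extend it to cover the larger heart. Troponin stains cytoplasm, so neighboring interstitial nuclei can fool her. She should mark cardiomyocyte nuclei with an intronic RNAscope probe for rat Tnnt2, ideally with 20 probe pairs, and develop the EdU afterward.

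For each zone, she calculates 100 times the double-positive count divided by the probe-positive count, remembering the survivors inside the infarct. Mouse peak values are only around 0.5% at the border and 2% within the infarct. Relative error is about 1/√k for k positives, so 20% error takes 25 positives and probably thousands of nuclei. Her replicates are the rats.

Finally, she checks that sham and remote muscle are nearly blank and that interstitial labeling confirms delivery. EdU cannot establish division, so she adds phospho-histone H3 and looks for condensed chromosomes as evidence of mitosis. Scattered foci may reflect only late G2.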